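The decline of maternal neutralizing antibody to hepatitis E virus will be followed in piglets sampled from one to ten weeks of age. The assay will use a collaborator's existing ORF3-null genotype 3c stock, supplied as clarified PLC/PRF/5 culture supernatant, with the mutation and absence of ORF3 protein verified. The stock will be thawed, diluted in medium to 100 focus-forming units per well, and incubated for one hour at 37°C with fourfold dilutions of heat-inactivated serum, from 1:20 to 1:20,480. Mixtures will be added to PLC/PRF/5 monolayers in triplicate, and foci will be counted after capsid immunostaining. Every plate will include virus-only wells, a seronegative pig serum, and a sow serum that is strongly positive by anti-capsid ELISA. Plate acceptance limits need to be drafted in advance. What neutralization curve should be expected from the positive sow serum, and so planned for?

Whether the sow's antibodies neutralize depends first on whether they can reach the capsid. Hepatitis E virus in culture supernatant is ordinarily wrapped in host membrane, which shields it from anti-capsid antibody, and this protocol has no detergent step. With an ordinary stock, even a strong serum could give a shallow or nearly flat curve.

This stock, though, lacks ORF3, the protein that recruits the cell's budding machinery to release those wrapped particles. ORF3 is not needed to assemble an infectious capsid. Neither fact guarantees naked particles, however. Experimental results, though few so far, point to something that the textbook account would not predict, which is that the outcome depends on the producer cell. At least for genotype 3c, PLC/PRF/5 cells go on releasing enveloped virus without ORF3, and how they do so is unresolved. That is the source of this stock, so I would expect the sow serum to leave counts high or scattered across the whole dilution series.

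I would not write acceptance limits for that assay. I would treat the stock like wild type, adding one part of 10% sodium deoxycholate to nine parts of supernatant for two hours at 37°C, followed by ten minutes at about 3,300 × g in a 50 kDa ultrafiltration unit. The retained virus needs a new titre before dosing at 100 units, and a processed medium blank will expose any toxicity.

One preliminary run of the control sera on stripped and mock-treated virus would test this expectation. If the sow serum neutralizes only the stripped preparation, shielding is the likely cause, and that curve becomes the reference for every later plate.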